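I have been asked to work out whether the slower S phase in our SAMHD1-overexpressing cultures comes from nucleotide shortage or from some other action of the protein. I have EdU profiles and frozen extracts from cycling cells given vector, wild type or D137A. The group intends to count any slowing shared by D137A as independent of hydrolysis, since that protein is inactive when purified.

I can't make that attribution yet. D137A impairs regulation, and when overexpressed it may still pull dNTPs partway toward wild-type levels. Shared slowing could therefore still reflect shortage. I need the catalytic mutant D207N, equally expressed, as my null.

For each dNTP, I'll calculate (vector − mutant) / (vector − wild type), expecting about zero for D207N and between zero and one for D137A. Reports are sparse and conflicting, so I'll check our extracts first. Only slowing without depletion would point me toward another mechanism.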